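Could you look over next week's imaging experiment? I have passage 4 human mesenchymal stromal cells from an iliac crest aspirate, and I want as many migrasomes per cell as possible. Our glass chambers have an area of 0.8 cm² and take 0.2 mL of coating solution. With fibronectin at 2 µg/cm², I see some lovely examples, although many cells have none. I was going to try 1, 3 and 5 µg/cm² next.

Use those chambers to compare poly-L-lysine with fibronectin, both at 5 µg/cm². Extra fibronectin is unlikely to make more cells form fibres, and a titration cannot reveal a better material. Your cells can produce migrasomes just by pulling back an edge, so a surface chosen for crawling may miss much of their potential. I expect poly-L-lysine to yield more, probably because it holds fibres down better.

1. Prepare each coating at 5 × 0.8 ÷ 0.2 = 20 µg/mL.
2. Seed in low-glucose DMEM with 10% fetal calf serum, sparsely enough to keep fibre networks apart.
3. Fix with paraformaldehyde at 24 hours and stain with fluorescent wheat germ agglutinin. Confirm a subset with TSPAN4.
4. Image all around each cell, counting migrasomes along fibres, at junctions and at tips. Tally detached ones separately.
5. Count over 50 cells per coating in each of three independent experiments.

My expectation rests on a small evidence base, so adopt poly-L-lysine once its median count comes out higher in each experiment.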